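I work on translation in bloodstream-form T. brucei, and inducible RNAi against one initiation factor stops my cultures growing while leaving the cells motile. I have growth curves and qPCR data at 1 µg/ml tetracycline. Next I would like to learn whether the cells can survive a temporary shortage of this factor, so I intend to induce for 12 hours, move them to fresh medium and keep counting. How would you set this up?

Switch to doxycycline, at the lowest dose that fully arrests your line, starting around 300 pg/ml. Using tetracycline-free serum, test 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml, and take the lowest that matches your routine induction in every repeat. Carryover from 1 µg/ml tetracycline could sustain knockdown and hide recovery, whereas so little doxycycline washes out adequately despite its potency. Tetracycline needs roughly 2 ng/ml and reportedly varies more, though that evidence is thin. These doses come from VSG RNAi, so let your own titration decide.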